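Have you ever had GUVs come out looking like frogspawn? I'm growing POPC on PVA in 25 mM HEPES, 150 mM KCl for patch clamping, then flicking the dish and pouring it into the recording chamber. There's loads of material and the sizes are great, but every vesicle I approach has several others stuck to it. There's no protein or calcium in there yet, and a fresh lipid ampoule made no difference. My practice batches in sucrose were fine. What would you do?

My best bet is that flicking is releasing clumps that grew together. With little salt, vesicles on PVA grow as separate, closed spheres that a tap frees, which fits your sucrose batches. Around 150 mM salt, they grow as crowded domes attached to the film, and flicking lifts off whole rafts. That's how DOPC behaves in NaCl, and I'd expect the same of POPC in KCl.

I'd first cut the lipid so the vesicles grow apart, starting with about 5 µL of 1 mg/mL spread evenly per 22 mm coverslip, and swell for about an hour. Skip the flick, gently pipette 200 µL of buffer up and down just above the surface, and collect with a cut tip. Don't sonicate, as even a few seconds leaves smaller vesicles with tubules and debris. Dilute five to tenfold in matching buffer, then add only a little to the chamber. You have plenty of yield to trade for clean singles.

If they still stick, salt-driven adhesion is next, since salt screens the weak repulsion between POPC membranes. Including 5 to 10 mol% POPG usually helps, provided your experiment tolerates charge. Keep the chamber covered while you wait, too, because evaporation deflates vesicles and floppy ones stick more readily. Shed PVA is less likely at room temperature, but suspect it if you see strands or vesicles moving together across visible gaps. Use a fully hydrolyzed, high molecular weight grade, spread it thinly and dry it thoroughly at 50 °C.

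To tell these apart, take a gently pipetted sample from one dish, then flick and pour the rest, and compare them at similar vesicle density. If only the poured sample is clumped, it's the harvest. If singles meet and develop flat contacts over 20 minutes, it's adhesion in the buffer.

Since sucrose worked, your fallback is to grow in sucrose matched to the bath, roughly 300 to 320 mOsm, and add a few microliters to the KCl buffer. These vesicles also sink, which makes them easier to approach. That's fine for excised patches, where pipette and bath supply the ions, but vesicle-attached or whole-vesicle recordings need electrolyte inside. If you add magnesium or calcium for sealing, wait until the vesicles have settled well apart.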